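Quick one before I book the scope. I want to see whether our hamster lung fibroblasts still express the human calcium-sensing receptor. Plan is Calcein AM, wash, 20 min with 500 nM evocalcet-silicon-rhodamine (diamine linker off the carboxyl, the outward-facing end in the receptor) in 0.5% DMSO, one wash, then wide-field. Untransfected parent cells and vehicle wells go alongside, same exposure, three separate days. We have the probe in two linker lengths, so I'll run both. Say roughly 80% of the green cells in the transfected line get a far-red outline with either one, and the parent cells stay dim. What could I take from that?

The first thing I'd weigh is whether evocalcet still binds with that much attached, since the linker and dye together outweigh the drug. You have attached them at the end that faces out of the pocket, though, so the naphthylethylamine portion can stay buried while the dye sits outside. Some affinity may be lost, but it would only defeat this experiment if too little probe bound at 500 nM or survived one wash. That failure would give you dim transfected cells. Outlines with both linker lengths suggest that enough binding remains, and you don't need the parent drug's full potency to detect the receptor.

The other possibility is that a fairly greasy amine carrying a rhodamine sticks to membranes or collects in acidic compartments. To explain your picture, that would have to happen much more strongly in the transfected line than in its parent, which is unlikely, and lysosomal trapping would give internal spots. Your vehicle wells cover autofluorescence and any calcein bleed-through, which should be negligible in far-red. Scoring only green cells also excludes most dead, sticky ones.

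So you could reasonably conclude that the line still expresses the human calcium-sensing receptor, with detectable labelling at the cell periphery, consistent with surface receptor, in roughly 80% of live cells. The remaining 20% may have lost expression or may simply fall below what wide-field detects after a wash. The result wouldn't establish receptor signalling or equal affinities for the two probes, but neither is needed for your question. Keep calcium the same across staining and wash buffers, since it influences binding of this drug class, and image promptly after washing. Go ahead and book the scope.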